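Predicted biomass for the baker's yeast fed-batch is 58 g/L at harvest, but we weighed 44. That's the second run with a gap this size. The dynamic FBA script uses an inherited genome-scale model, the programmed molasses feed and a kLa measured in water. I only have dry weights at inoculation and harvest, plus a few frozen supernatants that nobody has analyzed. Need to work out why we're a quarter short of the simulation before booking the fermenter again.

My best bet is that sugar went to ethanol that the simulation doesn't predict. The kLa in water may overstate transfer in molasses with antifoam, leaving the culture short of oxygen late on. The feed may also exceed the strain's respiratory capacity, which plain FBA misses. Next come less fermentable sugar delivered than assumed, an optimistic model yield, and nitrogen or phosphate limitation.

I'll start by running the frozen supernatants and the molasses for sucrose, glucose, fructose, ethanol, glycerol and acetate. Ethanol appearing late, with low dissolved oxygen if it was logged, would call for more aeration or a capped feed. Ethanol despite ample oxygen means slowing the feed to keep growth below about 0.2 per hour. Leftover sugar would send me to ammonium, phosphate and vitamins. Finding no ethanol won't settle it, since it can be stripped or reconsumed.

Meanwhile, I'll check pump calibration, feed records and final volume, then calculate total biomass per gram of sugar actually fed. About 0.5 g/g means the culture was fine and the simulation needs correcting. The model should also give about 0.5 g/g aerobically, and if it is much higher I'll check open uptakes and ATP costs. Rerunning with half the kLa will show whether oxygen could explain 44 g/L. If the model is Yeast 6 or 7, I'll first set the bounds of r_1117 to (0, 0), since this unsupported mitochondrial aspartate transport allows a loop that inflates growth when oxygen is short relative to sugar.

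If it's still ambiguous, the next run needs a weighed feed, dissolved oxygen and off-gas logging, and dry weight and ethanol every two hours.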